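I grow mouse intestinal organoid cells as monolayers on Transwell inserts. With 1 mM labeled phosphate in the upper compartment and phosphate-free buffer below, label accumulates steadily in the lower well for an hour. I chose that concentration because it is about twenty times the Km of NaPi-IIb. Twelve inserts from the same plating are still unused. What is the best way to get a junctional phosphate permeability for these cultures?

Use the spare inserts to run the assay from bottom to top. At twenty times Km, the carrier is working at nearly full speed, and diffusion through a tight monolayer may be slower still. Both routes produce steady accumulation.

Assign half the inserts to your original arrangement. For the others, place 1 mM labeled phosphate below and phosphate-free buffer above. Match pH, sodium, fluid levels and starting resistance. Calculate each flux as amount transferred per area per time, allowing for the different compartment volumes.

Measure the transepithelial voltage too, because inserts are unclamped and passive phosphate movement is symmetric only at zero voltage. If it is appreciable, move the filters to a chamber where you can clamp them.

Matching fluxes support a passive reading. If downward flux is larger, the excess estimates active transport, and permeability is approximately upward flux divided by donor concentration. A threefold difference would mean that the downward assay alone triples your answer. Treat even the corrected value as an upper estimate if the edges leak or the cells secrete phosphate.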